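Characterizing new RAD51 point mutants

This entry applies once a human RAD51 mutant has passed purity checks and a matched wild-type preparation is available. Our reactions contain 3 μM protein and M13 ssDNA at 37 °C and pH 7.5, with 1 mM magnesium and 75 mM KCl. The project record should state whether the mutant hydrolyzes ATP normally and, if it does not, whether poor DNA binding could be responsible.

1. Begin with 9 μM nucleotides, or three per protomer. Do not add extra for safety. Surplus ssDNA slows wild type and can make it indistinguishable from a mutant with little more than half its turnover.

2. Run every protein at 0, 3, 6, 9, 12, 18, 30 and 90 μM nucleotides with 1 mM ATP. This step matters most, because "normal" means little unless wild type was near its maximum. How often mutants are masked is unknown, so check each one.

3. Overlay the curves. Weak binding should be helped by more DNA, so a low, unshifted maximum points elsewhere. If the maximum moves right, suspect binding or assembly, remeasure protein concentrations, assay binding directly and record the full curves.

4. Record absolute rates as well as fold stimulation, since raised DNA-free activity shrinks the latter.

5. At the common optimum, test 5 μM to 1 mM ATP in triplicate and fit the Michaelis–Menten equation. Saturating ATP alone can hide severalfold Km changes.

6. Assay strand exchange separately, because slow hydrolyzers may remain proficient.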